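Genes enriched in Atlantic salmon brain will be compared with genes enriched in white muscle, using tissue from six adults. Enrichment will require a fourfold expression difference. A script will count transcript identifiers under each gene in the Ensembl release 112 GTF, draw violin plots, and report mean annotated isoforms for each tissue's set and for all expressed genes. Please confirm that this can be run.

Comments. The script takes the top of a machine-generated scale as literally as the bottom. Yet a scale that runs out assigns its last value to everything larger, pulling down the average of whichever group often reaches it.

If brain genes carry more isoforms, they are the likelier to run off the annotation's scale. The tissues would look too similar, and a smoothed violin could disguise a hard stop as a natural taper.

For salmon in release 112, that stop comes at ten transcripts. It is probably imposed during annotation, so ten should be understood as a minimum for the genes that reach it. Make these changes before running.

1. List the number of genes at every count, before any filtering.
2. Replace the violins with histograms whose last bar is flagged as ten or possibly higher.
3. Give that bar's percentage for brain, muscle and background.
4. Remove its genes from all three means. Label these as means below the ceiling, since removal is not a demonstrated cure for the bias.
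5. Compare sets by a permutation Wilcoxon test within expression strata, with the ceiling genes first removed and then tied. State whether the conclusion survives both treatments.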